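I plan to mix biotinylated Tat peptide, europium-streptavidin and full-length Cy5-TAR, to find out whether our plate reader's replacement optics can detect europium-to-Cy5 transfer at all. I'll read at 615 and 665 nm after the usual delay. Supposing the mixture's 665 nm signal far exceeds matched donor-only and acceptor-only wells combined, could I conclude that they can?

Best answer: Your partners carry bulky labels, and labels can draw molecules together in ways that native binding wouldn't. That misleads whenever proximity is taken as evidence of specific recognition. Streptavidin makes Tat-TAR bright but largely nonspecific, which is why inhibitor screens should use FLAG detection and short RNA, vetted with mutants and competitors.

Your question, though, concerns the optics. Much of your signal may well be nonspecific, but energy transfer is real whatever holds the dyes together. Your single-label wells already account for donor bleed-through and direct acceptor emission.

So yes, that result would show that the reader detects transfer. Run the mixture as planned.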